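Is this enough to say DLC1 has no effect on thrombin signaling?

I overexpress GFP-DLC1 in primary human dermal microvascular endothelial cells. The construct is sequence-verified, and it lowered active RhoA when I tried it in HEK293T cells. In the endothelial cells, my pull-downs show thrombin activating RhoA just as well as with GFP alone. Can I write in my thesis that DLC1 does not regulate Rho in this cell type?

**Best answer:** You can't say that yet. Endothelial DLC1 can shut down Rho activation on the cell's underside while the lysate looks normal. Success in HEK293T cells doesn't rule that out.

Put the active-Rho relocation sensor dT-2xrGBD into your cells and watch that surface by TIRF (total internal reflection fluorescence) as you add thrombin. Include both GFP and GAP-dead R677E controls. After subtracting background, divide each footprint's signal at two minutes by its average before stimulation. If both controls climb and wild type doesn't across at least three independent experiments, your thesis should report local inhibition.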